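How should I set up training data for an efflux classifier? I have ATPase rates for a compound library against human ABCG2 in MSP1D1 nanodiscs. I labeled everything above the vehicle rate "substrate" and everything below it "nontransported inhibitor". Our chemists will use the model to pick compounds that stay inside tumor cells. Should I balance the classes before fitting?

Fix the labels first, because your inhibitor class may contain compounds that get pumped out. Topotecan would land there. It is transported and stimulates ABCG2 in liposomes, yet it lowers the nanodisc rate. Empty transporters cycle quickly in discs, and topotecan-loaded ones lag, probably because they close more slowly. The smaller estrone-3-sulfate still stimulates, so a working positive control won't expose the problem.

Relabel the decreases as unresolved, retest them in proteoliposomes, and assign classes from direct transport measurements. Otherwise, your model may recommend the very compounds that cells expel.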